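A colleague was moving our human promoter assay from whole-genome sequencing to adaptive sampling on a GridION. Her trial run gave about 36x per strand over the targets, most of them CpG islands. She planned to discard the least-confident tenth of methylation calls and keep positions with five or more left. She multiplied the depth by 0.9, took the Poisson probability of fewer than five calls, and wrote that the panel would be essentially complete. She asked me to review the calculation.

The calculation assumes that every call has the same chance of rejection. Some positions, however, seem ambiguous in nearly every read, and enrichment may rescue few of them. With a similar caller, provisionally allow for losing a tenth of island positions. That allowance rests on thin whole-genome evidence, so she should measure it on her panel.

She should fix one confidence cutoff, derived from genome-wide data, and tabulate total calls N and passing calls V per position and strand. Filter dropout is the number with N ≥ 5 and V < 5, divided by all positions in the category. She needs this separately for islands, GC bins and promoter classes, with N < 5 reported apart. Power should come from the observed V.

She should also repeat her analysis without survivors whose rejected fraction exceeds the genome-wide fraction, since they can be less reliable. Losses appear to favor unmethylated positions, which could inflate promoter averages. Bisulfite values at the missing positions would test that. If too much disappears, she should validate a looser cutoff or another caller.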